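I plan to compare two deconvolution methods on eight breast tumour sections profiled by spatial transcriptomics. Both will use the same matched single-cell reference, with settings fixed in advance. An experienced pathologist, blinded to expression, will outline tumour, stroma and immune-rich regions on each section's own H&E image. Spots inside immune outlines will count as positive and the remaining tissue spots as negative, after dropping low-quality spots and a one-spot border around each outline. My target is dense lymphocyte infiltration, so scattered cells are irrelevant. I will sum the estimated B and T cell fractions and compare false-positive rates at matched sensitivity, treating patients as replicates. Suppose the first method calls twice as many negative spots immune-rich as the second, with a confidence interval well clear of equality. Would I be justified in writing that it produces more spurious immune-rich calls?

The comparison is even-handed in most respects. A shared reference and fixed settings prevent selective tuning, matched sensitivity stops either method from looking worse merely through a looser threshold, and using patients as replicates keeps thousands of neighbouring spots from inflating my confidence. Each H&E image comes from the profiled section, and the excluded border should absorb modest misalignment and transcript diffusion. I would believe the twofold difference.

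Calling the extra spots spurious requires something more, namely that they lack dense lymphocytes. Where would a dense infiltrate appear on my map? A large stromal aggregate would receive an immune outline. Lymphocytes packed among carcinoma cells could reasonably be outlined as tumour, and a tight cluster one spot wide could lie within a broad stretch labelled stroma. Both meet my target, and both would count as negative. Ignoring scattered cells does not remove them, and neither does trimming borders. Even an excellent pathologist, asked to divide a section into regions, has not certified every remaining spot as lymphocyte-poor.

This need not penalise the methods equally. Their sensitivity is matched only on the outlined infiltrates, so the first could still be better at detecting lymphocytes amid abundant tumour RNA. If it calls 6% of negative spots and the second calls 3%, real infiltrates in just 3% of those spots could explain the entire gap. The better method would look worse, consistently across patients and with a convincing interval. It could also truly be overcalling, and these counts cannot tell me which.

So I would not yet write “spurious”, only that it makes more calls outside the annotated immune regions. I will have the pathologist score a random sample of the disputed spots from every patient at high magnification, against a lymphocyte density fixed beforehand. They will be mixed with spots on which the methods agree, with all calls concealed. If the excess persists among spots confirmed to lack dense infiltration, the stronger sentence will be justified.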